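To learn whether Bcl-xL inhibits a calcium channel, you purify it and add it to the channel's membrane. Cutting off its greasy anchor eases purification, but can abolish inhibition although the protein stays folded. Possibly the anchor positions it. A healthy fragment can thus misreport the whole.

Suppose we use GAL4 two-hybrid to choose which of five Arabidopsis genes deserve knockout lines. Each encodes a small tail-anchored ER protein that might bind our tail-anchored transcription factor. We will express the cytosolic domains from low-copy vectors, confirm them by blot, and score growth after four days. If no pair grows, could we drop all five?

Once again, pieces stand in for whole proteins, and pieces can lose the contacts or alignment that the remainder supplied. Our cytosolic domains correspond to trimmed Bcl-xL, and a good blot reassures us no more than its folding did. Blank plates could make us abandon the very genes we want.

So we couldn't drop them. Tail-anchored ER proteins can give selective GAL4 signals intact and lose them without the anchor, perhaps because it binds or orients the partner. Base the decision on full-length proteins, fused at the N-terminus and tested as both bait and prey. Run the deletions beside them, with empty vectors and an unrelated tail-anchored ER control. If the intact pairs also fail, try split-ubiquitin or an assay in plants before striking off any gene.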